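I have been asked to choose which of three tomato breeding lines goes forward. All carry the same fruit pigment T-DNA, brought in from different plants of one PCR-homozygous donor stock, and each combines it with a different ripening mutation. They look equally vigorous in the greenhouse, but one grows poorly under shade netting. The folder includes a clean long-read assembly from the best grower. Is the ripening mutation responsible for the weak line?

Ordinarily I would let one assembly stand for the whole event, but that assumes the donor stock was structurally uniform. Different donor plants could have passed on different flanking rearrangements, with identical PCR bands and no greenhouse symptoms. How often that happens is unknown, so I need to look.

I'll get long reads from all three shade-tested lots and assemble each locus separately. Then I'll divide windowed depth by the genome median across several hundred kilobases each way. Stretches near 1.5 or 2 would indicate heterozygous or homozygous duplication. Blaming the ripening mutation has to wait.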